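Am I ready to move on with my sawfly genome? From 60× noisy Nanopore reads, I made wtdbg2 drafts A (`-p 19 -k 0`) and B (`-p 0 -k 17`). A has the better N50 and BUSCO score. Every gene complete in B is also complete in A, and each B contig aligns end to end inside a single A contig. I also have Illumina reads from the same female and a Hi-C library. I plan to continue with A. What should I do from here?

Go ahead with A. Discarding a run can be costly when ordinary and homopolymer-compressed k-mers have recovered different genes or left breaks in different places. In that case, a merge can be more complete and more contiguous than either input, and the summary scores will not reveal the opportunity. However, your B has no complete genes of its own and no contigs that cross a break in A. Merging would risk false joins with nothing evident to gain.

1. Confirm that both BUSCO searches used the same version, lineage and options, on drafts at the same polishing stage. Consensus errors lower the scores, so unequal polishing would distort the comparison.

2. Assemble the reads with another program, such as Flye, and evaluate it in the same way. A is your better wtdbg2 draft, but another assembler sometimes does better. Continue with A unless it is beaten.

3. Polish with the long reads and then the short reads. Three rounds of Racon followed by three of Pilon is a workable schedule. Map the reads afresh for each round, and rerun BUSCO at the end.

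4. Purge haplotigs. Plot the read coverage of your polished contigs and set the cutoffs from that histogram, since someone else's values reflect their sequencing depth. Check that purging has not removed an appreciable number of complete genes.

5. Compare the Illumina k-mers with the assembly. K-mers from the homozygous peak that are absent suggest missing sequence or remaining base errors, while those present twice suggest retained duplicates.

6. Scaffold with Hi-C and inspect the contact map. Correct misjoins where the contact pattern contradicts the assembled order, because a high N50 does not show that the joins are right.

Record the gene comparison and the alignment in your methods, as they are your reason for setting B aside.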